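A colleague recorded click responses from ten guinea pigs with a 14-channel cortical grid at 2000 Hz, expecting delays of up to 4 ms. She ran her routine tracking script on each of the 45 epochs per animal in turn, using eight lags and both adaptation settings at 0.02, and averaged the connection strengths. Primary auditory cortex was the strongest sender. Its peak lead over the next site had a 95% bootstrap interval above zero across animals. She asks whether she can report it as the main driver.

Her reading is sound. At this sampling rate and these constants, a General Linear Kalman Filter can produce spurious links when a single model is fitted jointly to every trial. Her script fitted the epochs individually and averaged their connectivity, so that source of overfitting is absent. She has no reason to downsample or shrink the constants.

The other choices are appropriate too. Eight lags cover 4 ms at 2000 Hz, and 45 epochs are comfortably past the twenty or so at which averaging usually stops gaining much. Her bootstrap tests the network claim directly, as a goodness-of-fit score could not.

She should go ahead and include the normal supporting checks. These are to compare the peak latency with auditory physiology, compare expected targets with control electrodes equally far from the source, and rerun nearby orders and constants, since the defaults have a modest evidence base. Her report should mention that single-trial estimates tend to peak somewhat after the underlying interaction.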